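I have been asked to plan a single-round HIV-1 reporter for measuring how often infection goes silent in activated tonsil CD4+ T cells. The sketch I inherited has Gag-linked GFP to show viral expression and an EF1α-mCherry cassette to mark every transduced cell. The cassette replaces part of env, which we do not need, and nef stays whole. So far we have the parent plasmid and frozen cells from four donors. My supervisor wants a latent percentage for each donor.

The env slot looks free, but it lies between the coding exons of tat and rev. A cassette there can deplete both proteins even with the exons intact. Low Tat would weaken transcription, and low Rev would limit export of my Gag-GFP RNA. I would be counting red-only cells that my own construct had silenced.

So I will move the cassette past the second exons, near the env/nef junction, and give up Nef. Env gets its own internal deletion. The splice sites, Rev response element, polypurine tract and 3′ LTR all stay.

One percentage per donor also worries me, because latency falls as inoculum rises. I will run several doses, divide double-positive cells by all mCherry-positive cells, and compare at matched total infection. I will read beyond day five, since early silence often passes.

The evidence on placement covers few constructs, and labs disagree. Before thawing anything, I will transfect reporter and parent side by side and measure spliced tat/rev relative to gag by RT-qPCR, then each transcript separately.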